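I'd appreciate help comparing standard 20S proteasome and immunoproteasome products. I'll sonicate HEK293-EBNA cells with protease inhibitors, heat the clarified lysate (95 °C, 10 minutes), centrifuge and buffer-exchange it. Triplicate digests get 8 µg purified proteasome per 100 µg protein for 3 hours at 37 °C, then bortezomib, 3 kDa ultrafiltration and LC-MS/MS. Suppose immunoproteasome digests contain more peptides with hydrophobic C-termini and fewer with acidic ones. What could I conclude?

A peptide's C-terminus largely records where the proteasome cut, so this comparison reports on cleavage preference, provided the added enzymes did the cutting. HEK293 cells have their own proteasomes, which ordinary inhibitor cocktails do not fully block. To interfere, though, these would have to survive ten minutes at 95 °C, far above the temperature at which human proteasomes unfold and lose activity. Much of the denatured material will then be spun out. Any trace of activity would be tiny beside 8 µg of purified enzyme and shared by both sets of digests, so it would not create the difference.

The direction also fits the catalytic subunits. Replacing β1 with β1i reduces cleavage after acidic residues and favours hydrophobic ones, while β5i supports cleavage after bulky hydrophobic residues.

With consistent triplicates, you could conclude that, on this heat-denatured substrate pool, the immunoproteasome cuts relatively more often after hydrophobic residues and less often after acidic ones than the standard 20S. Its products therefore more often carry the C-termini that many MHC class I molecules prefer.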